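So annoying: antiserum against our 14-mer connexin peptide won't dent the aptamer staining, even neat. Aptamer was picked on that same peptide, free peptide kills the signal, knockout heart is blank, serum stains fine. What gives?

My bet is that they recognise different parts or conformations of the peptide. Even a 14-mer can offer two sites, and more serum won't cover one its antibodies ignore. Free peptide would soak up the aptamer either way. Your blank knockout says the staining is specific regardless.

To check, capture the antibodies on protein A beads, incubate with or without 3 µM peptide, wash, and add 1 µM aptamer. Wash again, elute and compare by qPCR. Peptide-dependent recovery, absent with preimmune beads, supports separate sites.

Otherwise, the antibodies may occupy too few sites, since bulky IgG can stain a packed junction brightly without saturating it, or the aptamer may replace them during incubation. Preincubate with serum overnight at 4°C, then add the lowest usable aptamer concentration for 15 to 30 minutes with serum still present, against a preimmune control.

Try the same on immobilised peptide. Blocking there alone points to access in tissue, which Fab fragments may improve. If neither is blocked, even with affinity-purified antibody, map both sites with truncated or alanine-substituted peptides.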